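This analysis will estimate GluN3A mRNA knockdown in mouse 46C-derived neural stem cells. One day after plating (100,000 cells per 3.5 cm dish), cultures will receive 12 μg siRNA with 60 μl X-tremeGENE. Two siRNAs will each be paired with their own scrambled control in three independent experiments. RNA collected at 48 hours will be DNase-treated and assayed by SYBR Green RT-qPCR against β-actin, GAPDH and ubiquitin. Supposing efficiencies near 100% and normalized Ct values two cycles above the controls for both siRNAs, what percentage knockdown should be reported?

The result will be reported as approximately 75% knockdown of GluN3A mRNA at 48 hours for each siRNA, relative to its own scrambled control.

At efficiencies near 100%, the product doubles every cycle, so a normalized Ct two cycles higher means one quarter as much starting transcript. Relative expression is 2^(−ΔΔCt) = 2^(−2) = 0.25, and knockdown is (1 − 0.25) × 100 = 75%.

For each sample, ΔCt will be the GluN3A Ct minus the mean Ct of β-actin, GAPDH and ubiquitin. Subtracting the paired control's ΔCt gives one ΔΔCt per siRNA per experiment. The mean and confidence interval of the three experiments will be calculated on the cycle scale and then converted to percentages.

The siRNA dose is high, but the scrambled controls receive the same amounts of RNA and reagent, so general transfection stress is shared across the comparison. Three reference genes limit the influence of any one shifting, and agreement between the two siRNAs supports a sequence-directed reduction of the transcript.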